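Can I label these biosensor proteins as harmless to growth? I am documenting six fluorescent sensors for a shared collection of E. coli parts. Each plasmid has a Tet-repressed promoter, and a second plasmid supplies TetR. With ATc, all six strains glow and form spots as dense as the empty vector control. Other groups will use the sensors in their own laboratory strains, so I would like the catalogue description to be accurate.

That label could pass off an inhibitory sensor as harmless. TetR can keep repressing partly despite extra ATc, allowing enough protein to glow but too little to impair growth. Transform all six into cells lacking the TetR plasmid, then divide colonies per microgram by empty vector's. Ratios repeatedly below about 0.01 indicate inhibition, provided the same DNA transforms uninduced TetR cells normally. That cutoff is borrowed from limited mycobacterial evidence, so check it against your replicates. Write "non-inhibitory at the expression achieved" only for sensors that also transform and grow normally without TetR.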